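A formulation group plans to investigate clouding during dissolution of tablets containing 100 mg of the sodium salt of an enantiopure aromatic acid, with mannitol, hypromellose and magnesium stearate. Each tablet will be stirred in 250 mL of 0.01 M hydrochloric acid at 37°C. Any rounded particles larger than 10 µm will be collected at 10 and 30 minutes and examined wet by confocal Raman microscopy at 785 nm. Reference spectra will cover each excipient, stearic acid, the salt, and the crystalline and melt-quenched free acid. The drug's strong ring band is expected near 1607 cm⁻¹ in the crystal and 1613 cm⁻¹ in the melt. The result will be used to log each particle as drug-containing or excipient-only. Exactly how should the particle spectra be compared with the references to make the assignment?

We should start with what the acid is likely to do to this tablet. The salt can dissolve quickly and then be protonated, producing free acid faster than it can crystallize. Rounded particles could therefore be drug-rich droplets or amorphous solid, and matching only the crystal at 1607 cm⁻¹ could misclassify them.

Our melt-quenched reference covers that possibility, although a wet droplet need not peak at exactly 1613 cm⁻¹. Water uptake or another crystal form could move the band, while an enantiopure drug rules out a separate racemic crystal. None of these changes would remove the aromatic ring, and we only need to establish its presence.

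Could an excipient imitate it? Mannitol, hypromellose and magnesium stearate have no aromatic rings, nor does the stearic acid released in this medium. Water bends near 1640 cm⁻¹, but that band is much broader. Mixtures matter more, because drug could partition into a mostly stearic acid particle, which a single best match would call excipient-only. Dissolved drug is at most 100 mg in 250 mL, or 0.4 mg/mL, so it should contribute little signal.

We should therefore fit each baseline-corrected fingerprint spectrum as a nonnegative combination of all the references plus the adjacent medium, allowing the drug bands a few wavenumbers of shift. We log a particle as drug-containing when it shows a ring band at roughly 1600 to 1620 cm⁻¹, exceeding the medium by at least three times the noise, and the fit confirms at least one other drug band, whichever form matches. We log it as excipient-only, within our detection limit, when those bands are absent and the excipients explain a good-quality spectrum.

We can be confident in that assignment. Most drug-containing particles will probably resemble the melt, especially at ten minutes, but the call doesn't depend on it.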